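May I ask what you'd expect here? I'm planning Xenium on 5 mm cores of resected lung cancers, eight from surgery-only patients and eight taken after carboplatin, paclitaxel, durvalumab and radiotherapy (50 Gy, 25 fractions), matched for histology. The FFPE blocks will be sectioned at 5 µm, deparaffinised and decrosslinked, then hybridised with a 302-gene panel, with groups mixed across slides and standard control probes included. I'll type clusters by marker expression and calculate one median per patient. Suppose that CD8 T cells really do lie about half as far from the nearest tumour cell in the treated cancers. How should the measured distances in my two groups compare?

Your distances depend on finding the right cells and placing them correctly, so I would first consider whether treatment damage could spoil the RNA signal. Necrotic areas will yield little, but viable cells in the resection should remain measurable. Xenium uses short targets suited to FFPE RNA, and both CD8 T cells and carcinoma cells can be recognised from several markers. The losses would also have to be severe. For scattered cells in a plane, missing a fifth of the tumour cells lengthens nearest distances by only roughly 12%, and you would need to miss about three quarters to erase a halving. Compact tumour nests are more forgiving still, and randomly missing T cells barely shifts the median.

A second possibility is mistaken identity, either from transcripts spilling between touching cells or from reactive lung epithelium being called tumour. Spillover mainly affects the closest pairs, while benign epithelium can usually be recognised on an H&E stain of the same section. Neither is likely to overturn a twofold difference, provided the cores contain viable tumour.

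You should see per-patient median distances in the treated group at roughly half those in the surgery-only group, with scatter between patients. Thin sections miss neighbours above and below the plane, and centroid distances cannot fall much below a cell diameter, so the ratio may not be exact. Check transcripts per cell by group and confirm the tumour calls against histology, but your plan should recover the difference as it stands.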